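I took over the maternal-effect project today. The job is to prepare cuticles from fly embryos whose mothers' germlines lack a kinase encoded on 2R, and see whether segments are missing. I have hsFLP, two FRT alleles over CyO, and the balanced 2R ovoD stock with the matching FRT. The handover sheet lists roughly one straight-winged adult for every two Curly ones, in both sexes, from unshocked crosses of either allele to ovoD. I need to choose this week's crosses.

These embryos arise when recombination frees a germ cell of ovoD and makes it homozygous mutant, so I first need living mutant/ovoD mothers. With grainyhead alleles, this 2R chromosome is lethal, probably through an insertion in that gene, and I would have to pick nonfluorescent embryos from GFP-marked clones. My alleles give the expected third of straight-winged adults, so that problem is absent. I'll use ovoD as usual, heat-shock the larvae, mate the straight-winged daughters, and prepare cuticles from their embryos. Unshocked females will serve as my sterility control.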